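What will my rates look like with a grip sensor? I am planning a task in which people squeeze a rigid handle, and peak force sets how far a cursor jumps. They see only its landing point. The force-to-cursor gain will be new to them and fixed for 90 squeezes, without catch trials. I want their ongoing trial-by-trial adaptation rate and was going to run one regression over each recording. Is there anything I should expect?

Expect a lower rate near the beginning than near the end. Your participants are learning an unfamiliar cursor gain from endpoint feedback, and that is the pattern people show, most likely because they are still working out the mapping. With one regression per recording, someone who initially squeezes far too hard can look like a poorer adapter than someone whose first guess is lucky.

Leave out that opening transient. For each person, get a robust mean error and 95% confidence interval from squeezes 81 to 90. Grow the window backward, one squeeze at a time, all the way to the first, and choose whichever window has the narrowest interval. Inside it, robustly regress the next change in signed error on the current error, with an intercept. Minus the slope is your rate.

Don't be impressed by values near one, since independent noise produces those. Only values outside the range from repeatedly shuffled late errors could count as evidence of correction.

The window's benefit is unproven in humans, and tiring hands may never settle, so cross-check against the last 30 squeezes. Report the window's rate if they agree and errors are level, and otherwise try gathering more trials.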